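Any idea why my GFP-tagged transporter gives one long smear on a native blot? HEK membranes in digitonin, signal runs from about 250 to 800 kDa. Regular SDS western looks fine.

Most likely the transporter is carrying variable amounts of lipid and digitonin, or partly aggregating, both of which SDS would hide. Try 2, 4 and 8 g digitonin per g protein, with a 1% DDM sample alongside, ideally with 0.1% CHS. Keep salt at or below 50 mM, spin at 100,000 g for 20 to 30 minutes and load less. For blue native, add G-250 to about a quarter of the detergent concentration. If the band tightens, extraction was the problem.

Next I'd suspect misfolded protein from overexpression, especially if that spin removes much of the signal. Use less DNA or harvest earlier. Variable glycosylation can add width too, but is unlikely to explain it if your SDS band is tight.

You can screen faster by imaging GFP directly in the gel, preferably using high resolution clear native, since Coomassie quenches fluorescence. If everything still smears, run fluorescence size exclusion on the extract. A single symmetrical peak would point to the gel as the culprit. Detergent and dye add apparent mass, so even a sharp band may run well above the predicted size.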